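What is in the part nobody analyses? I've been reading about labeled membrane complexes that are partly digested and spun through a gradient. The complex sediments normally, yet a heavily labeled piece can stay near the top, possibly loosened by detergent. Collecting only the peak undercounts it.

Likewise, adding water when extracting tea with acetonitrile and citrate salts weakens the signal from alkaloid contaminants, probably because these charged molecules stay in the discarded water layer. Both procedures sort the target before anyone counts it.

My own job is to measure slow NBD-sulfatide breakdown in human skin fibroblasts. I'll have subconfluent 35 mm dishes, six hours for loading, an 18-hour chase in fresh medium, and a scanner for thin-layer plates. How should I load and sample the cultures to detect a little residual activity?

The cell layer is my gradient peak, the obvious thing to collect, and the medium is my water layer. Human fibroblasts export most of their labeled products, so cell extracts could make weak activity look absent. Unlike the tea analyst, I can't omit the liquid, so I must collect it.

I'll concentrate the chase medium on C18 and measure its products, checking the split against cell extracts once. To load, I'll treat this anionic lipid like DNA: 5 nmol in 1.5 µL methanol, mixed with 1.5 µL FuGENE HD per dish. That triples or quadruples uptake over albumin in astrocytoma cells, but the fibroblast gain is unmeasured, so my pilot will include both carriers.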